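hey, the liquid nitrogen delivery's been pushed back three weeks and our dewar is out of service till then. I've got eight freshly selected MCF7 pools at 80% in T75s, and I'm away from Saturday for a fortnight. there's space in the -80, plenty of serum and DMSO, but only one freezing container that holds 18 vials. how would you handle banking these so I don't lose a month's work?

Freeze them now and leave them in the -80. MCF7 will keep well there for three or four weeks. I'd do two rounds, giving each pool an independent backup.

- Today, harvest each T75, which should yield roughly 6 to 8 million cells. Freeze two vials per pool at about 2 million cells in 1 ml of cold 90% serum and 10% DMSO, filling 16 slots. Work in small batches to limit time in DMSO.
- Reseed the remaining cells, and use the two spare slots for test vials.
- Tomorrow, move the vials on dry ice to a prechilled box at the back of the freezer. Let the container return to room temperature before reusing it.
- Thaw a test vial without selection antibiotic and check attachment the next day.
- By Friday, freeze another two vials per pool, ideally storing them in a different freezer.

If Saturday is too close for regrowth, freeze three or four vials per pool today. Put the overflow in a closed polystyrene box with walls about 2 cm thick, padded with paper towel, which cools slowly enough for MCF7. Divide each pool between the box and the container.

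Before leaving, tell a colleague where the vials are in case the freezer fails. Transfer them on dry ice once the dewar is filled and stable.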